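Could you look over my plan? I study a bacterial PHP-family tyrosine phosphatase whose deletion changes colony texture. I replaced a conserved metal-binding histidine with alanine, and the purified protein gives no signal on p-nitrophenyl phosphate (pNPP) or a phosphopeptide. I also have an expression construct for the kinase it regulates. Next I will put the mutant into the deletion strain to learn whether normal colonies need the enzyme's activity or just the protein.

First find out whether your mutant can dephosphorylate the kinase. A histidine mutant can fail on both of your substrates yet match wild type on its partner in an endpoint assay. It could then rescue through catalysis while appearing to be a scaffold. Evidence for this mismatch is narrow, so check your own enzyme.

1. Also change the catalytic arginine in motif III to alanine, which is more likely to abolish activity.
2. Purify the autophosphorylated kinase domain from E. coli. Incubate 5 µg with 5 µg of each phosphatase in 50 µl at pH 8 with 1 mM manganese chloride for two hours at 37°C. Include wild-type, no-enzyme, and EDTA controls.
3. Blot for phosphotyrosine and total kinase. Divide their ratio by the no-enzyme ratio, and accept only mutants that stay near one.
4. Complement with an accepted mutant and wild type, checking abundance, folding, and cellular kinase phosphorylation.

If only wild type rescues, catalysis is probably required. If the mutant rescues while the kinase stays hyperphosphorylated, you have support for a noncatalytic role.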